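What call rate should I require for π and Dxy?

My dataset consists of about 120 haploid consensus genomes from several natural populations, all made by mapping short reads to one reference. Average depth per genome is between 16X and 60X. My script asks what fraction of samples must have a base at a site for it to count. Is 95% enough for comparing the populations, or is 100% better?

Either setting could remove much of your signal. Polymorphic sites are the likeliest to go uncalled, so strict call rates enrich for sequence that matches the reference. You can see this by raising the setting in stages and watching whether per-site π falls.

Your bigger concern is that shallower genomes underreport differences. A strict call rate may flatten that trend, but only at the cost of real variation. Put the threshold on genome depth.

Mask unreliable bases in each genome, then score every pair as mismatches over jointly called sites, monomorphic ones included. Plot each genome's distance to the reference, and to a fixed panel similarly related to all populations, against its depth. Retain the genomes on the plateau, gaps and all. Their mean within-population distance is π, and their mean between-population distance is Dxy. Check that any remaining slope is small beside your population differences.

For a population without two retained genomes, give only a ratio: its π over that of depth-matched genomes from a well-sampled population, measured in the same regions.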